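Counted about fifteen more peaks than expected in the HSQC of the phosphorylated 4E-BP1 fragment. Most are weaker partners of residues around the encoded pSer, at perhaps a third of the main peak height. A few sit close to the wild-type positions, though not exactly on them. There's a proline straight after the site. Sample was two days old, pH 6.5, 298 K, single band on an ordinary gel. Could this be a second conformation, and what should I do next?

Yes, my best bet is cis/trans isomerisation of the pSer-Pro bond. It exchanges slowly enough to give separate peaks for nearby residues. Your ratio implies about 25% minor form, which is on the high side but plausible. However, the peaks near wild-type positions mean you should exclude a chemical mixture first, and an ordinary gel won't do that.

There are three alternatives worth considering.

• Dephosphorylation during expression or storage would give peaks at wild-type positions, although small pH or salt differences could displace them. Add phosphatase inhibitors during purification and finish with anion exchange.

• Misincorporation at the amber codon, often of glutamine, would give peaks close to wild type but not on it. Anion exchange should remove this too, and an RF1-positive ΔserB host reduces it. In an RF1-deficient host such as B95, dense, cool labelling can make it much worse, so try low-density growth directly in complete labelled medium with expression at 25 to 37°C, checking by Phos-tag.

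• Proteolysis is less likely, but would give sharp new peaks that grow with time. Repurify and add protease inhibitors.

I'd start with intact mass and a Phos-tag gel of the actual NMR sample, alongside wild type and a frozen aliquot if you have one. Isomers have the same mass, whereas the serine form is 80 Da lighter and the glutamine form 39 Da lighter (38 with 15N). Meanwhile, repeat the HSQC and record wild type in identical buffer. Growing minor peaks point to phosphate loss or clipping, while a steady ratio fits either isomers or a mixture present from the start.

Also look for a minor partner of the pSer amide, which is usually shifted well downfield. A second downfield peak supports two phosphorylated conformers.

If the sample is chemically uniform, add Pin1 at roughly 1:50 and record ZZ-exchange spectra with mixing times of 50 to 400 ms. Cross-peaks would establish interconversion, but uncatalysed exchange is usually too slow to see. With 13C labelling, you can instead check the proline Cβ minus Cγ shift difference, about 10 ppm for cis and 5 ppm for trans. If it is cis, the sample is fine, so assign both sets and carry on.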